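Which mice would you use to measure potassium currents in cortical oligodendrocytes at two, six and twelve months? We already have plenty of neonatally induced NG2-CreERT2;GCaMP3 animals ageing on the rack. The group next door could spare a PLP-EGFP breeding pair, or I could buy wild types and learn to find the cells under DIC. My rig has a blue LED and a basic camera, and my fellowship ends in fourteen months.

I'd use PLP-EGFP, provided you can also get some older animals now. Their oligodendrocytes are bright enough for your LED and camera, whereas GCaMP3 tends to fade with maturation, so the oligodendrocytes visible in your own mice are probably mostly premyelinating, even in adults. A breeding pair alone won't cover the study, because its first pups would reach twelve months just as your fellowship ends.

1. Ask next door this week for surplus adults or retired breeders aged at least four months, and set up the pair for the two- and six-month groups. Aim for five or six mice per age and three to five cells per mouse, with the mouse as your statistical unit.

2. Keep your ageing GCaMP3 animals, and test two of the oldest now, since the bias is uncertain at that age. Time the searches, fill with biocytin and stain for MBP alongside CC1 or ASPA, because premyelinating cells already have CC1 and linear I–V curves. Neonatal induction also labels precursors and pericytes, and the brightest cells may be damaged, so green alone isn't enough.

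3. That colony is a good alternative for fluorescence targeting only if you can find healthy cells in about twenty minutes each and their filled processes join MBP-positive sheaths. If so, and older PLP-EGFP mice are unavailable, use it at all three ages to avoid confounding age with strain.

4. Your likelier fallback is to learn DIC on the mice you already have, since wild types would add only cost. Look for small, round somata in the deeper layers, green or not, and include Alexa 488 in the pipette to reveal internodes within minutes. Expect a few weeks of practice, and select cells the same way at every age.

For recording, use a potassium-based internal and 4 to 6 MΩ pipettes, stepping from about −140 to +40 mV before and after 100 µM barium to isolate the inward rectifier. These cells have low input resistance, so keep series resistance low, compensated and comparable between groups, or voltage error could resemble an age effect.

Use the same protective slicing method, such as NMDG recovery, throughout, and schedule the last recordings by month eleven to leave time for repeats and writing.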